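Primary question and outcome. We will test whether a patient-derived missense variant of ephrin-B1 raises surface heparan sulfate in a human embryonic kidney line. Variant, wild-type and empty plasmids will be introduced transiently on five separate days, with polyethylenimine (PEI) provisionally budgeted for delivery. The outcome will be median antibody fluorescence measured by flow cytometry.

Surface heparan sulfate staining falls when cultured human cells are transfected with PEI. A construct that offsets this fall can exceed equally treated controls without surpassing normal cells. We will therefore replace PEI with Lipofectamine in every arm and include untreated cultures each day.

Medians from at least 20,000 viable cells will be corrected for secondary-only background and compared within days, with expression measured in parallel samples. The variant will be declared to raise surface heparan sulfate only if it exceeds the empty plasmid under Lipofectamine delivery.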